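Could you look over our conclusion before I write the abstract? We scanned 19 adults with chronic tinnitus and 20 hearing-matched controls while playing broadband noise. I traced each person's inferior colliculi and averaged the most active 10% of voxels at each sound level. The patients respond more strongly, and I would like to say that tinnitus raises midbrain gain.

Most people would trust a t-test, expecting measurement bias to cancel. Yet outlines can affect patients more than controls, and your increase could vanish with a template outline and fixed voxels. Evidence is limited, but the outline appears to matter most, so first swap only your tracings for an atlas template. Then, in both masks, fix the top 10% using one all-conditions F-test. Report all four group differences with confidence intervals, and compare each person's traced-minus-template amplitude between groups. Claim an increase only if its direction and approximate size survive both outlines. Otherwise, call it method-dependent.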